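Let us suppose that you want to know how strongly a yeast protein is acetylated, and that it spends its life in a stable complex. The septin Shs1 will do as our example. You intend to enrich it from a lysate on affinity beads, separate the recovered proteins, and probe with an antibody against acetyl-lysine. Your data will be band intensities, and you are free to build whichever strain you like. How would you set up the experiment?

The strength of the Shs1 acetyl-lysine band depends on which protein carries the tag. Put GFP on the C terminus of Shs1 and the band is much weaker than when you bring untagged Shs1 down with its partner Cdc11. Even triple-HA, small as it is, has this effect. Most of you would have tagged the protein you care about, and you might then have written off a real modification as background. The likely reason is that the tag interferes with the tail, which Shs1 needs in order to be acetylated elsewhere.

So put the handle on the neighbour. Build a strain with Cdc11-GFP and ordinary Shs1, and a second that is identical except that SHS1 is deleted. Make cold lysates and collect Cdc11-GFP on beads. Give the beads three washes, each with 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40. Then separate the proteins on 7.5% gels, using one portion for the Western and another for a silver stain.

You will have several septins in the lane, and the deletion strain tells you which is yours. Measure that band on the blot and divide by its amount on the stain. Notice that you need a resolved band for this, which HA-tagged Shs1 would deny you because it runs with Cdc3. Your ratio reports on the Shs1 that travels with Cdc11.

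What about a subunit of some other complex? The effect has not been established there, but take the precaution whenever a stable partner is easy to tag. If that would be costly, or you need the tag later, first recover tagged and untagged versions through the same partner and compare their signal per amount of target. If the ratios match, keep the tag. If they differ, or you cannot compare the amounts, do the assay without it.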